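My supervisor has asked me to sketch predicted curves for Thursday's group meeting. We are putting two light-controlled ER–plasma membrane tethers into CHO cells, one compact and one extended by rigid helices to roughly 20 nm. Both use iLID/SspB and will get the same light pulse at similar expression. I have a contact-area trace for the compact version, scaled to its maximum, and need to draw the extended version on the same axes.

Most people would first draw the extended tether decaying faster, reasoning that its partners are less concentrated. That gets the direction wrong. Longer rigid spacers make larger contacts that assemble sooner and persist longer.

So I will draw its curve climbing earlier, declining later and flattening above the compact one. Scaling to the maximum removes none of those differences. I will label the separation as qualitative until we have fitted our own recoveries with a free plateau. I should also warn everyone that widening the gap costs us reversibility, at least over the time we record.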